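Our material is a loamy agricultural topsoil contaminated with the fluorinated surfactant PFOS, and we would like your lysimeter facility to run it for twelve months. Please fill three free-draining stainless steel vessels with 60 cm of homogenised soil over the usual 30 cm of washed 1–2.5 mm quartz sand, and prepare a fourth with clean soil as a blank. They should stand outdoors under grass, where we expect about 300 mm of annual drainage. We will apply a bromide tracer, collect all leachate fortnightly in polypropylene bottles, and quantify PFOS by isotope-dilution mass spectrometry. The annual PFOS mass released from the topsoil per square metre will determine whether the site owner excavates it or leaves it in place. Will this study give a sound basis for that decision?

The decision rests on PFOS leaving the topsoil, whereas the bottles collect what leaves the sand, so losses between the two matter. Stainless steel and polypropylene should take up little from this volume of water, and isotope dilution corrects for analytical recovery. PFOS neither degrades nor evaporates appreciably. Sorption within the loam is part of what we want to measure, and because the soil is contaminated throughout, release can begin with the first drainage.

Washed quartz has almost no organic carbon and should bind little of this anion. But coarse sand beneath loam will stay mostly drained, leaving thin water films exposed to air, and PFOS accumulates at air-water interfaces. Could that hold enough to matter? Grains 1.5 mm across, occupying 60 percent of the volume, offer about 24 square centimetres of surface per cubic centimetre, which we can take as a rough film area. At low concentrations, the interfacial partition coefficient is roughly 0.02 to 0.1 cm, depending on water chemistry. Multiplying these by the 30 cm depth gives storage equivalent to about 140 to 720 mm of drainage.

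Against 300 mm a year, that implies a delay of six months to over two years. Fingered flow could shorten it, but much of the first year's release might never reach a bottle. Bromide ignores these interfaces, so it could pass through promptly and give false reassurance. The clean blank would not reveal the problem either.

As designed, the study carries a substantial risk of understating release and wrongly favouring leaving the soil in place. We can be fairly sure of the direction, though less so of the size. We should run it with one addition: at twelve months, section and extract the full depth of sand, including its pore water, and add that blank-corrected PFOS mass to the leachate total before the owner decides.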